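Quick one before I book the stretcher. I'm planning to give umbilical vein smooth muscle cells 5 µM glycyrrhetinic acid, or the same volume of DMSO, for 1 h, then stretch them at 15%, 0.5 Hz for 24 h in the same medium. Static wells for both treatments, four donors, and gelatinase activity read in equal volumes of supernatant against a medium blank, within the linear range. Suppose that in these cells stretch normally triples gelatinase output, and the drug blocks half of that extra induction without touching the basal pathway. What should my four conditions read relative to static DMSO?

My first thought is whether 5 µM glycyrrhetinic acid could kill enough cells to mimic inhibition. Dropping the stretched signal from 3 to 2 would take the loss of roughly a third of the producing cells. Toxicity generally needs tens of micromolar or more, and general poisoning would also lower the static drug wells, so I think that is unlikely.

Then I wonder about the surfaces and medium. The drug is lipophilic, so a silicone membrane could absorb some over 25 hours, and any albumin would bind more. Substantial loss would push the stretched drug value towards 3. However, I'm taking the half block as the effect achieved in this setup, so I shouldn't discount it again. DMSO is matched, and the blank removes any gelatinase supplied by the medium.

That leaves the arithmetic. Stretch adds two units to a basal output of one, and the drug removes one of those two. I'd therefore expect static DMSO to read 1, static drug 1, stretched DMSO 3 and stretched drug 2, after blank subtraction and normalisation within each donor. The drug lowers total stretched activity by a third, and I'd go ahead and book the stretcher.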